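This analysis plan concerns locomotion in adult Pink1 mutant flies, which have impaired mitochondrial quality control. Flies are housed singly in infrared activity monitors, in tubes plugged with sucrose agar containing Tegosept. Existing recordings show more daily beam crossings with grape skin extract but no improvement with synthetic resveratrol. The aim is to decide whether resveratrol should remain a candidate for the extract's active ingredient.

The decision will await recordings made with and without Tegosept. This antifungal can stress mitochondria and may interact with one supplement more than another, so neither its presence in every tube nor the extract's success excludes a false negative.

Mutants and healthy controls will receive vehicle, resveratrol or extract on both media, with dose and delivery unchanged. Tubes will be fresh, monitor positions randomized and microbial growth logged. Independently reared cohorts will serve as replicates.

Within each medium, benefit will be mean daily crossings with resveratrol minus crossings with vehicle. The primary estimate will be the mutants' benefit without Tegosept minus their benefit with it, reported with a confidence interval. A clearly positive value will indicate masking. Equal improvement across treatments will indicate only relief from preservative toxicity. Reduced activity or survival in healthy flies will flag adverse effects.

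Resveratrol will be retained if it outperforms vehicle on Tegosept-free medium. Otherwise, purity, dose, uptake and combinations will be examined. Evidence for masking is limited to survival in one fly mutant, so its extension to locomotion is a hypothesis.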